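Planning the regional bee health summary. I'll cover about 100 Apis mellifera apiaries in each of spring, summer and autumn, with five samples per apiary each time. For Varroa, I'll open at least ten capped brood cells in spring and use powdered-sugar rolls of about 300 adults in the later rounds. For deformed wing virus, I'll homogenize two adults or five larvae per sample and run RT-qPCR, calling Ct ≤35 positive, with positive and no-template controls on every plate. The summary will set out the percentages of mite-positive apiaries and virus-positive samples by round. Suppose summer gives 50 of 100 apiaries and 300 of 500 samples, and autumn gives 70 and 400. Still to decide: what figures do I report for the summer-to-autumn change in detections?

Summer and autumn both use sugar rolls and the same RT-qPCR cutoff, so their detection rates can be compared directly. Could clustering within apiaries, or a shared seasonal trend, create a false link between mites and virus? That would matter if I were testing an association, but I am only describing each measure by round, and neither changes those percentages.

I will report that mite-positive apiaries rose from 50% (50/100) in summer to 70% (70/100) in autumn, and virus-positive samples rose from 60% (300/500) to 80% (400/500). Each is an increase of 20 percentage points.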